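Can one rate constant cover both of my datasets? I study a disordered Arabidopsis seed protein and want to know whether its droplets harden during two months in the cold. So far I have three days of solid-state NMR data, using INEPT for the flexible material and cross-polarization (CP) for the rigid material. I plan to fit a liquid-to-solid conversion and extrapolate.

Use two curves and measure the full two months. Rigid material can show up within hours, yet INEPT may later become sharper and stronger, even once CP stops growing. Quicker tumbling of the leftover liquid protein is the probable reason, so your extrapolation could point the wrong way.

At every session, measure proton and carbon T2. Estimate the relative mobile amount as INEPT area divided by exp(−tH/T2H − tC/T2C), with tH and tC the respective total transfer delays. Experience elsewhere is mixed, so see whether your seed protein actually shows the rise.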